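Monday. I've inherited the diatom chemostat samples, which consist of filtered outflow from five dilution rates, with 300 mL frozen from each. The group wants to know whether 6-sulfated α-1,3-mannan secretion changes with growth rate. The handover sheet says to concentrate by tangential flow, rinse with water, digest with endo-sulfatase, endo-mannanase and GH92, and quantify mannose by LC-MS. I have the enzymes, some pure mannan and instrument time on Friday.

I should run the outflow through anion exchange before any digestion. Tangential flow will keep the other exuded polymers, and the enzymes may do nothing in their presence. A mass spectrometer can't detect product that never formed. Support for this inhibition is slim, so I'll carry one crude aliquot along to see for myself.

I'll try a 1.35 M NaCl wash and a 2.5 M elution, confirm by acid hydrolysis which salt steps hold the mannose, and desalt. A known mannan load will give me the column recovery.

The instrument is also set for the wrong product, since these three enzymes mostly leave mannose-6-sulfate. To keep monitoring mannose, I need to order the exo-acting sulfatase and add it to samples and standards alike.

After subtracting inactivated-enzyme blanks, I'll calibrate against digested mannan and calculate concentration as eluate mass / (fractional recovery × outflow volume). Negatives get a mannan spike, compared with the same spike in buffer. If the sample's response falls short, I'll mark it inconclusive and purify again.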